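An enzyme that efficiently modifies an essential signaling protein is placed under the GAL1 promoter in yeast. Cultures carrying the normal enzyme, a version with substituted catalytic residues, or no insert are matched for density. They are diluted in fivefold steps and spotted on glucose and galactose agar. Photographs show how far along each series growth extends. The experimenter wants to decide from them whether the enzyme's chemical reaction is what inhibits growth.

The enzyme's efficiency is the telling detail, since very few molecules may suffice to impair a cell.

As a simple model, let growth fail when E × a exceeds T, where E is enzyme abundance, a is activity per molecule and T is the cell's tolerance. A mutant retaining a fraction f of that activity crosses the threshold when E × a × f exceeds T. The strains therefore separate only when

T/a < E < T/(a × f).

Repression leaves E above zero, so with large a, glucose can fall inside this window. Galactose raises E by orders of magnitude and can overshoot it. Both strains then fail even though catalysis causes all the harm.

It follows that you should score glucose first, against the no-insert row, and conclude from whichever plate permits mutant growth while inhibiting wild type. A gap of k spots means roughly 5^k-fold. Verify loading through matched densities and independent transformants. If the two sugars straddle the window, titrate expression, and if both exceed it, lower expression.

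The model omits noncatalytic harm and has limited, qualitative support, so measure the mutant's abundance and residual activity.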